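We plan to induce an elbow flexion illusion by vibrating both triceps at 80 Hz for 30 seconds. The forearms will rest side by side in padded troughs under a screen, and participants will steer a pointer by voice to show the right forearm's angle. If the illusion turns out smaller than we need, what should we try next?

You ask about one limb while giving its aligned partner the same stimulus. If a judgement draws partly on the difference between two sides, driving both removes that part, whichever side you ask about. Your left triceps could therefore be subtracting from the right arm's illusion, and you might blame a perfectly good vibrator.

With the biceps, a pointer does not isolate one arm. Vibrating the other, parallel arm cuts the extension illusion by 2–3°, about a fifth, probably because the brain compares their spindle signals. Turning that forearm outward largely removes the loss. For triceps this is only a suspicion, so test it before changing hardware.

Always vibrate the right arm, and cross left vibration on or off with the left forearm parallel or rotated 90° outward at the same elevation. Randomise at least three repeats of each, letting baselines recover between trials. If the suspicion holds, left vibration should cost more with parallel arms, and you should adopt the outward posture.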